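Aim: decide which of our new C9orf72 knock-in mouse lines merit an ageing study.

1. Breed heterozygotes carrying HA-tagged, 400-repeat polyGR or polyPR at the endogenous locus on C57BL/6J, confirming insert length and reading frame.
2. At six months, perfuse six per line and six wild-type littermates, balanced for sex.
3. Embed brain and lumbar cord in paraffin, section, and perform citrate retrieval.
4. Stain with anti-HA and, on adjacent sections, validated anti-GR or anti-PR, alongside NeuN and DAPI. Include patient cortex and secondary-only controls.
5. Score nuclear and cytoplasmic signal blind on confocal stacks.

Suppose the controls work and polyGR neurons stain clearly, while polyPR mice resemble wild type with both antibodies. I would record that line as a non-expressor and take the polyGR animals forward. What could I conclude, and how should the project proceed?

The stain reports epitopes that survive processing, remain accessible and are concentrated enough to stand above background. A blank polyPR section could therefore mean either absent protein or protein that this preparation cannot reveal.

Several explanations are already unlikely. You will have confirmed insert length and reading frame, which argues against a faulty construct. Clear HA staining in polyGR neurons would show that the antibody works and that the locus can drive detectable expression at six months. Patient cortex would show that anti-PR recognises its target, while wild-type and secondary-only sections make it unlikely that the polyGR signal is background.

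However, agreement between anti-HA and anti-PR is weaker evidence than it looks, because both depend on the same fixation, embedding and retrieval. PolyPR binds nucleic acids and tends to enter dense nuclear compartments, where crosslinking could bury both the repeat and its tag. Alternatively, diffuse protein could be lost during processing or spread too thinly to see. Patient inclusions are concentrated deposits, so they do not establish sensitivity to those forms. Nor does polyGR settle the matter, since it can differ in location, binding partners and abundance. True absence, through silencing or poor translation, remains possible, but it would produce the same images.

I would conclude that the polyGR line expresses its product and that polyPR was not detected in paraffin sections. I am confident that staining alone cannot justify the label of non-expressor, although I cannot say whether hidden protein is present, and the risk is discarding a useful line. Take polyGR forward, and keep polyPR breeding while you make one addition: test unfixed brain and cord from further animals with a polyPR immunoassay or dot blot after strong denaturing extraction, using wild-type lysate with and without spiked polyPR to establish background and recovery. A specific signal would keep the line in contention for ageing, whereas a negative result with good sensitivity would reasonably justify setting it aside.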